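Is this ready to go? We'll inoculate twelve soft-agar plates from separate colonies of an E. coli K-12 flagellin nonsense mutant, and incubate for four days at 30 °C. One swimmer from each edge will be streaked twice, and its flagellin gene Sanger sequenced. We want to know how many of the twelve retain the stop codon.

Mixed traces would be the common worry, but two rounds of streaking should give you clean clones.

Your plates do reward general improvement as well as repair, so a winner may carry mutations of both kinds. That causes trouble when people search genomes and credit the most frequently altered gene. In soft agar, that gene may just aid spreading, and they need similarly selected wild type to recognise it.

You, however, are reading one known codon in twelve particular isolates. They may well acquire spreading mutations elsewhere, but those cannot make a stop codon read as present when it is absent, or the reverse. Run the plan as written, align each trace with the parental sequence, and count the isolates that keep the stop.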